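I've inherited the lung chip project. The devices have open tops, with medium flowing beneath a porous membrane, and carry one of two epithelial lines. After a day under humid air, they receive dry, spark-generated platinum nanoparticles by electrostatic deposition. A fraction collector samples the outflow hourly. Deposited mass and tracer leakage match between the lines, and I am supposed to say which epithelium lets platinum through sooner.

Arrival in the outflow includes time spent in whatever liquid covers the cells. My aerosol is dry, but each line will have made its own film, perhaps several times deeper on one than the other. That would mean more dilution and farther to travel, which I could mistake for slower cells.

So I need about ten spare chips per line, untouched by tracer solution, measured at the hour I would expose them. These small surfaces hold too little to pipette, so I'll take confocal depth scans. Dry deposition adds no liquid, making the starting concentration in µg/mL simply 10 × dose (ng/cm²) / film depth (µm).

Outflow alone won't tell me where the platinum waits. I'll stop some chips early and others late, rinse the top twice, and assay the rinses apart from the cells. Prolonged retention in a deeper film, followed by catching up, would point toward the liquid. That mechanism is only plausible so far, so I'd vary the depth, retest leakage, and see whether arrival time follows.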